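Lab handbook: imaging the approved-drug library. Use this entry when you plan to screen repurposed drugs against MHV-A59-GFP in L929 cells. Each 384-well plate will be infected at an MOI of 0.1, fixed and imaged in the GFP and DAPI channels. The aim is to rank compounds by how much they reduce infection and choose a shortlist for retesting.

1. Run a 48-hour pilot with hourly GFP and Annexin V images. Fix screening plates near the GFP peak, about 20–24 hours, because cell death then rises rapidly.
2. Detect syncytia from DAPI alone as unusually tight nuclear clusters more than 40 μm across. Some syncytia show no GFP, so green signal alone would score them as uninfected.
3. Record syncytium count, GFP area and cell number. The count responds to antivirals, although a gain in accuracy over GFP alone has yet to be shown.
4. Check that outlines match visible syncytia, that uninfected wells give few hits, and that 10 μM remdesivir lowers the count toward background. This shows that detection works.
5. Compare GFP-negative clusters in infected and equally dense uninfected wells, ideally staining for viral antigen. Their frequency is uncertain, and some could be ordinary clumps.
6. Choose the readout before screening. If uninfected wells have just as many, retune or use antigen staining. If dark clusters are rare, rank on GFP with nuclear counts. If they are common and infection-specific, keep all three measurements when choosing hits.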